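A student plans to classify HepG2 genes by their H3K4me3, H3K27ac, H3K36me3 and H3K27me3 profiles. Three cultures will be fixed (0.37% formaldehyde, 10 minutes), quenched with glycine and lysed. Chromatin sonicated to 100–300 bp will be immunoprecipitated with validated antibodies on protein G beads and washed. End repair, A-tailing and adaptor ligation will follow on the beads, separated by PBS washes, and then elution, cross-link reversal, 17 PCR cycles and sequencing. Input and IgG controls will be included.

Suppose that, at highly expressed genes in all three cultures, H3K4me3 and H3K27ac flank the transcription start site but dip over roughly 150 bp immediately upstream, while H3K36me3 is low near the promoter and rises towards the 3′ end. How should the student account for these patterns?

Let's draw a gene on the board, with two promoter peaks, a gap between them and a ramp along the gene body. Now suppose we give this a biological reading and turn out to be wrong. Which step could have fooled us while input and IgG looked fine?

We might first suspect the on-bead library preparation. Input doesn't pass through it in quite the same way, and IgG yields too little DNA to reveal much about losses. Could light fixation let nucleosomes slip away during the washes and enzyme steps? Some may, but DNA wraps tightly around histones, which can be immunoprecipitated with no fixation at all. General losses would lower yield. To invent our gap, we would need almost complete loss of one nucleosome while its neighbours survived. An unstable particle there could be under-recovered, but that would itself reflect unusually open chromatin.

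Next, could 17 PCR cycles drop GC-rich promoter fragments? Some bias is plausible, and it might deepen the dip. However, CpG islands usually extend well beyond 150 bp, into the very flanks where we see strong signal. Severe bias should also follow GC content in the amplified input. A shallow, narrow input dip wouldn't itself worry us, because exposed DNA shears readily. Neither artefact explains why H3K36me3 alone climbs across kilobases.

So we should read these as the normal signatures of active transcription. The dip is the nucleosome-depleted region, roughly one nucleosome wide, where transcription factors and the initiation machinery bind and little histone remains to carry a mark. H3K4me3 and H3K27ac sit on the flanking nucleosomes, including +1 and −1. H3K36me3 rises towards the 3′ end because SETD2 travels with elongating RNA polymerase II and methylates nucleosomes in the gene body. We can classify these genes as active, and we would expect little H3K27me3 on them.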